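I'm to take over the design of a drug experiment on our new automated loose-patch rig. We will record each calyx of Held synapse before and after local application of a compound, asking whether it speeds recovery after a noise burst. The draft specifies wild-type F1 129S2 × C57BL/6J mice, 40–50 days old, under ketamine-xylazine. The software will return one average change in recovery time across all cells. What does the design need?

Using each cell as its own control helps only if it has some depression to recover from. These hybrids idle near 60 Hz, about twice the C57BL/6J rate, and their synapses hardly weaken with sound. Automation won't change that, and I would be subtracting one poorly defined time constant from another. My first edit is to order C57BL/6J mice of the same age and screen their hearing with brainstem responses.

Next, I need the software to save spontaneous rates. Cells under 20 Hz give the largest drop, around 40%, and I should expect only every second cell to qualify. I'll assign classes from the pre-drug rate so that the treatment cannot move cells between groups.

For each condition, I'll normalize maximum EPSP slope to its pre-sound value, read depression from the first burst's last 50 ms, and fit one exponential across gaps of 40–1280 ms. Before the drug, I expect time constants averaging roughly 200–250 ms.

I'll schedule twice as many recordings as I need quiet cells, and report the paired changes separately for the two classes.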